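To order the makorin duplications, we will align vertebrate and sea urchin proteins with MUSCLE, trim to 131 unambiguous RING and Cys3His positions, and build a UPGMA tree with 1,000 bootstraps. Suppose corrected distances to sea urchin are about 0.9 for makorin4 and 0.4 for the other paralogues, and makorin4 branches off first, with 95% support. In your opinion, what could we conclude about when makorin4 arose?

You could not conclude that makorin4 arose first. This tree would leave its age unresolved, because a younger, rapidly evolving copy would be placed in the same position.

Any short alignment raises the question of whether another method would give another tree, and here the distances give a specific reason to expect that it might. UPGMA assumes that all lineages evolve at the same rate. If the duplications occurred after vertebrates separated from sea urchins, every paralogue has had equal time to diverge from the sea urchin protein, and all should be about equally distant from it. Distances of 0.9 and 0.4 would instead mean that makorin4 has accumulated roughly 0.5 extra substitutions per site. UPGMA joins the most similar sequences first, so it pushes such a sequence towards the base whatever its true relationships. It could even place makorin4 outside the sea urchin sequence.

The alternative is that makorin4 really predates the split from sea urchins, and that its sea urchin counterpart was lost or not sampled. These distances alone cannot distinguish that history from acceleration after a later duplication.

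The 95% support does not decide it either. Bootstrapping measures how consistently the sampled columns give a grouping under the chosen method. A rate difference spread across the 131 positions will reproduce the same bias in nearly every replicate.

I would rebuild the tree by maximum likelihood or Bayesian inference, allowing unequal branch lengths and rate variation among sites, and add amphioxus, tunicate and more distant outgroups. Since long branches can mislead these methods too, test whether alternative placements of makorin4 fit significantly worse. Then check which species carry it and whether its neighbouring genes match those of another paralogue. Those comparisons can bracket the duplication in time. Until then, describe makorin4 only as the most divergent paralogue.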